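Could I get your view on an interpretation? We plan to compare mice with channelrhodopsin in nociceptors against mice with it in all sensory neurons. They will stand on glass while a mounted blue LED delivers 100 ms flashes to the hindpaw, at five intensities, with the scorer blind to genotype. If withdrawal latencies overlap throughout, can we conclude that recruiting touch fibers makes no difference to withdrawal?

Your five conditions differ in strength, but all of them arrive in the same way, instantly. A sudden input pushes its targets into action together. That may leave little opportunity for one group to restrain another, so a mixed population can look much like a pure one.

Your mixed population is the pan-sensory line. Given time, its touch fibers may inhibit nociceptive signaling, although that explanation is untested. Overlapping latencies would show only that the lines respond alike to flashes, and you could wrongly dismiss a large difference.

The time course of the light is a variable in its own right. Under slowly rising light, nociceptor-targeted mice tend to withdraw at a consistent time, while a single pan-sensory mouse can be prompt on one trial and very late on another. Keep your flashes, and add a linear 15 s ramp that ends at withdrawal. As a starting point, set its peak so that the faster line responds in 1–2 s, and use that ramp for everyone. Give each mouse at least seven ramps, counterbalanced with flashes and at least two minutes apart. Then compare the lines on each mouse's median latency and coefficient of variation (SD/mean), retaining nonresponses as censored at the cutoff.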